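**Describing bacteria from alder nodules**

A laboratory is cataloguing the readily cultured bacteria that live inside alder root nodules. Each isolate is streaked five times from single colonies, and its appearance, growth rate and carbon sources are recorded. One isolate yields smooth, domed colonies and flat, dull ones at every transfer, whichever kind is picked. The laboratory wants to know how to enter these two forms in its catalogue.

A colony grows from whatever lands at one spot on the agar, and that may be a clump containing two kinds of bacteria. Streaking can carry such partners along together repeatedly, and even recovery from a nodule need not separate them. Recurring forms therefore do not demonstrate dimorphism. Handle the isolate as a possible mixture.

1. Prepare BOX-PCR fingerprints from three or more independent cultures. Substantial differences point toward a mixture, although a single inconsistent band means little.
2. Suspend one colony in buffer containing sodium deoxycholate, and vortex for five minutes at the highest setting. This is the essential step, since later tests are informative only if the cells have come apart. Try a range of low concentrations and a control without detergent. Choose a concentration that both forms tolerate, as the death of one would falsely suggest purification.
3. Plate serial dilutions and incubate for no less than a week, so that slow growers are included. Pick several colonies of each form.
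4. Subculture each line, checking for a uniform appearance and a repeatable fingerprint.
5. Inoculate host seedlings with individual lines, leaving some seedlings uninoculated. Any pure line that nodulates should be the only type recovered. Retain the others, since nodule residents need not form nodules themselves.
6. Identify the lines by 16S rRNA sequencing, backed by housekeeping genes or MALDI-TOF. Compare fingerprints even when species names agree, and examine any unexpected nodulator for nodC and nifH.

Lines that breed true and differ genetically receive separate entries as co-isolated strains, with growth and carbon use measured afresh. Genetically matching forms may be dimorphic, particularly when well-dispersed cells regenerate both. Pending these results, record purity as unresolved.

Support for this treatment is limited and comes from soybean isolates. Clumping is the probable explanation but remains untested. The detergent-free control will show whether vortexing alone suffices for the material at hand.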